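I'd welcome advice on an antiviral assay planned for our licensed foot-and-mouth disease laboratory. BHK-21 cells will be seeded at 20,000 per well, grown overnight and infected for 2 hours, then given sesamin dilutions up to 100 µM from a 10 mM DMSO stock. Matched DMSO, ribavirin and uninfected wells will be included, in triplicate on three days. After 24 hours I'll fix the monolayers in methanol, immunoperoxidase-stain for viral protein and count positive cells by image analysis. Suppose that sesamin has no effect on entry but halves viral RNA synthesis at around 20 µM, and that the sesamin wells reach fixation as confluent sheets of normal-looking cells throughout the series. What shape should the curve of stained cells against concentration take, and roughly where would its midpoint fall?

The telling detail is that the sesamin wells remain confluent and look normal right up to 100 µM. A count of stained cells can fall simply because a compound has killed or detached the host cells, but a substantial fall from that cause would leave gaps and rounded cells. You have neither, and the matched wells cover the 1% DMSO at the top dose. Toxicity is therefore an unlikely explanation for a decline here.

Expect a descending sigmoid against log concentration: a plateau near the DMSO value at low doses, a fall through the tens of micromolar, and relatively few positive cells at 100 µM. As a rough estimate, the midpoint should be near 20 µM, within a factor of a few.

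The lack of an entry effect will not flatten the curve. You add sesamin after infection, and detectable antigen depends on genome amplification. Less RNA means less protein per cell and fewer progeny to infect neighbours over the several cycles that fit into 24 hours. That compounding can steepen the curve and pull its midpoint below 20 µM, whereas a cell making half as much antigen may still score positive, which pushes it higher.

Express counts as a percentage of matched DMSO, keep one staining threshold set from the uninfected wells, and fit a four-parameter logistic for each day. Report the midpoint as the EC50 for antigen-positive cells, with ribavirin confirming that the assay responded.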